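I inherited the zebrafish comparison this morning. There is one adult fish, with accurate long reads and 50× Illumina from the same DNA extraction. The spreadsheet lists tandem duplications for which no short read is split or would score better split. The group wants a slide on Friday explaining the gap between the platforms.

I can't infer reference-like junctions from those zeros. In people, about three quarters would be distinctive, mostly with scarcely any clean reads. Fish need their own check.

Everything rests on accurate alleles, so I'll assemble and verify those from haplotype-separated long reads. I'll score each read-length breakpoint window against the reference with and without the duplication, then take the fraction preferring it. I also need to remap the short reads onto each allele and count perfect crossings. Under 0.3, I'll call the junction uninformative. At 0.5 or more with fewer than five crossings, I'll suspect the sequencing.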